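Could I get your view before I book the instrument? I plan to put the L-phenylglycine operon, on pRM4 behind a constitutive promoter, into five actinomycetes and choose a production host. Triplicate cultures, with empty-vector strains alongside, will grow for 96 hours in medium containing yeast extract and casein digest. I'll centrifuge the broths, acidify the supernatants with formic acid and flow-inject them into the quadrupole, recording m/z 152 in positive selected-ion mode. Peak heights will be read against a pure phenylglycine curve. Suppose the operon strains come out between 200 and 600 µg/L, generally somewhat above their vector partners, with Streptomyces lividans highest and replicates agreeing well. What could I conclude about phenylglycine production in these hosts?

Let me think about what reaches the detector. With flow injection nothing is separated, so the quadrupole counts everything at nominal m/z 152. Protonated phenylglycine is there, but so is protonated guanine, which yeast extract and nucleic acid turnover can supply, along with assorted fragments and adducts. Your apparent levels are only about 1 to 4 µM, so that background could easily account for them. Meanwhile, salts and peptides will suppress ionisation, probably heavily, and a pure standard curve won't reflect that.

Would subtracting the vector strains rescue it? Not reliably, because expressing the operon can change growth and medium consumption, shifting both background and suppression. Different species will differ even more, and all of this can replicate nicely.

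I'd book LC-MS/MS instead, matching retention time and fragments to an authentic standard, with isotope-labelled phenylglycine added to each sample. From the flow-injection numbers, you couldn't conclude that any host makes phenylglycine, let alone that S. lividans makes the most.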